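Dear colleague,

An injected-antibiotic group is supposed to separate a drug's effects on a rat from its effects on gut microbes. However, repeated intraperitoneal vancomycin changes microbial metabolites in blood rather as oral dosing does, perhaps via bile, so the comparison can understate the microbes' importance.

Similarly, the compound PIR3.5 is meant to be a harmless stand-in for a kinase inhibitor. In some leukaemia lines it kills more cells than the inhibitor, and nobody knows why. Both controls move the readout in the treatment's direction, which brings me to your plan.

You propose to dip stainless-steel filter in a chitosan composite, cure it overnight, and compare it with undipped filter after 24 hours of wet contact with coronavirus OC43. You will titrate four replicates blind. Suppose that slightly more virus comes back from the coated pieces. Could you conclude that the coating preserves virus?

You would be relying on one untested baseline, and a sufficiently active baseline reverses an apparent effect. Undipped steel could be your PIR3.5, making an antiviral coating look protective.

Bare filter can deplete recoverable OC43 by four to five logs in that time, so your coating could trail it and still be strongly active. Please add three sterile plastic dishes, matched in inoculum, film, timing and recovery, and a time-zero sample. Comparing plastic with the start gives decay, and comparing steel with plastic gives the metal's effect.

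If steel is active, repeat with 75 µL dried on 2.5 cm squares and plastic for about three hours. Check that bare steel now resembles plastic before assigning any reduction to your coating.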